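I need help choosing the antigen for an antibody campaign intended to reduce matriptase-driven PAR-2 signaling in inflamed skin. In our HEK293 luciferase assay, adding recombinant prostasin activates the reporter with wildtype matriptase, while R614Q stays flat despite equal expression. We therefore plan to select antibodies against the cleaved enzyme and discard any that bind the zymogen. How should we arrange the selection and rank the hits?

Keep the zymogen binders for now, because your flat R614Q result is probably a false negative. This mutant is unresponsive to soluble prostasin but signals roughly like wildtype when active prostasin is coexpressed on the membrane. Your selection could discard the antibodies you need.

First, recheck the target. In 24-well plates, transfect 100 ng each of full-length prostasin, matriptase, HAI-1 and PAR-2, with 50 ng of serum response element firefly reporter and 20 ng of Renilla. Change the medium at 18 and 48 hours, starve of serum overnight, and read.

Cross wildtype, R614Q, S805A and no matriptase with active prostasin, S238A prostasin and vector. Normalize firefly/Renilla to the corresponding no-matriptase wells. Hold HAI-1 fixed, since it preferentially inhibits cleaved matriptase.

If R614Q signals with active prostasin and the inactive controls stay quiet, select against both forms. Rank hits by inhibition of both wildtype and R614Q in the coexpression assay.

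This behavior is known from one overexpressed mutant, so check your leads in keratinocytes. The reporter also cannot tell you which protease cuts PAR-2.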